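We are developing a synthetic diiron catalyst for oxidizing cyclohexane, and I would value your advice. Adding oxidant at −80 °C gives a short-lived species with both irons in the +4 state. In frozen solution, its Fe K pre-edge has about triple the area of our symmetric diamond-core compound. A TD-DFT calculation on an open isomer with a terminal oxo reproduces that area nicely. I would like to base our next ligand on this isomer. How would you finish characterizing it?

An iron pre-edge grows when short, covalent bonds surround the metal unevenly and mix 4p character into its 3d orbitals. Bridging oxygens can do this too. A lopsided closed core may be about four times as intense as a symmetric one, so it could match your spectrum as well as the open isomer does. That estimate rests on little evidence, so test it with your ligand.

Optimize symmetric closed, lopsided closed, and open isomers, varying terminal protonation and hydrogen bonding. Then make the two deciding measurements. Compare the EXAFS Fe–Fe distance with each model, taking 2.8–3.0 Å for closed and 3.2 Å upward for open as guides to recalculate. Next, simulate the Mössbauer spectrum from each model's two isomer shifts and your measured quadrupole splitting. A single sharp doublet counts against the lopsided core, but a pair allows either topology.

Finally, compare pre-edge shape, weighted energy, and area, calibrated on known complexes, with at least 10% area uncertainty. Redesign the ligand once one isomer satisfies all the data.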